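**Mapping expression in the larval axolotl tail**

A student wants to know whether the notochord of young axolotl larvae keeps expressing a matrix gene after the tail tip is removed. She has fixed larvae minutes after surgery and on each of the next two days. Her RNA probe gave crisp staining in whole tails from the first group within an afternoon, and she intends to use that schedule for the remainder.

A whole-mount stain reports only the RNA that reagents can reach. A newly severed notochord is open to them, whereas one covered by wound epithelium may stay blank despite expression. The student should therefore establish her schedule on the healed larvae.

Her starting recipe is 15 minutes of proteinase K, washes of 10 minutes each in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole. She should try the enzyme at 10 µg/mL and room temperature, adjusting until the covered notochord stains without loss of the regenerating tip. Darkening sense controls call for shorter development. Newly cut tails, run on both schedules, show that the probe works, but must not decide when the others stop.

To check penetration, she can cut an uninjured tail after fixation and compare it with one left whole. These times have only narrow, qualitative support from Xenopus and need testing in axolotl. They may restore detection without equalizing entry, so any apparent decline needs confirmation on tissue sectioned before hybridization.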